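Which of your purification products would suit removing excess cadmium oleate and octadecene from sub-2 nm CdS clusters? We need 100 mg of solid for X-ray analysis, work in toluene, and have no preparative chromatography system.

I don't sell products, but ordinary solvents and a centrifuge should do this. I'd precipitate from toluene with methyl acetate or acetone, avoiding methanol, which can strip bound cadmium oleate. Purification can turn some oleate-capped CdS clusters into larger dots, biasing the X-ray data. This varies between labs, so test yours first.

1. Start with enough crude for 200 to 300 mg, and trial a tenth first. Record its spectrum before and after each wash, watching for new long-wavelength absorption from dots.
2. Dilute with a little toluene and spin out anything insoluble.
3. Add antisolvent until persistently cloudy, then slightly more, typically two to four volumes altogether. Centrifuge at about 5,000 g for five to ten minutes in compatible tubes.
4. Redissolve in minimal toluene and repeat up to twice. Keep the supernatants until you've checked them for clusters, then treat them as cadmium waste.
5. Dry quickly under vacuum at room temperature and confirm that the absorption peak hasn't moved. Measure promptly, since warming or chilling can switch the isomer even in powder.

Octadecene washes out readily, and proton NMR shows when its signals near 5.8 and 5.0 ppm have gone. Cadmium oleate is more stubborn because it coprecipitates, so use the least antisolvent that works. If you get an oil, add a little toluene and precipitate more slowly.

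If oleate persists, use Bio-Rad's Bio-Beads S-X1, swollen overnight in toluene. They run by gravity in an ordinary glass column, with the clusters eluting first. This is also worth trying if precipitation shifts the spectrum or leaves the clusters insoluble. If dots form, I'd remake the clusters with phenylacetate, which tends to survive purification better.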